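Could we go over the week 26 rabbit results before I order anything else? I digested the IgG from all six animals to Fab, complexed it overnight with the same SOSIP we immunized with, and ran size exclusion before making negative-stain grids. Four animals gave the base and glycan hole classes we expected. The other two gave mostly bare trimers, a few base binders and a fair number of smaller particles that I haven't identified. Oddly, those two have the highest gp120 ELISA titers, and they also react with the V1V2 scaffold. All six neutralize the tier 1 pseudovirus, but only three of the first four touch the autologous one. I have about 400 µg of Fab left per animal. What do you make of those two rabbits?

My best bet is that those two made antibodies to V1V2 or other gp120 surfaces that are buried in the closed trimer, and that your small particles are Fab-bound protomers. That fits the strong ELISAs without autologous neutralization. The Fabs could be catching already dissociated material or pulling trimers apart overnight, which is known to happen with SOSIP-elicited antibodies. Leftover Fc or F(ab')2 is the less likely alternative, and a nonreducing gel will check that.

I wouldn't order anything yet. Repick the small particles without a trimer template and classify them separately, looking for protomers with Fabs attached. Then overlay all six SEC traces. A smaller trimer peak with extra material ahead of free Fab suggests disassembly. Stain those later fractions if you kept them, since your usual cut would miss most protomer complexes.

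Next, spend about 100 µg of Fab per animal on a time course at your usual ratio, sampling at 30 minutes, 4 hours and overnight by SEC or a native gel blotted for Env. Include trimer alone and one of the other rabbits. Progressive trimer loss beyond the controls means disassembly, and early samples or lightly crosslinked trimer offer your best chance of intact complexes.

If the trimer holds steady, complex about 200 µg with monomeric gp120 instead, adding a known Fab as a landmark. Should the response map to V2, it may bind intact trimers that are more open. Removing the N156 glycan loosens the apex, so if these sera neutralize an N156 knockout virus better than its parent, an N156Q SOSIP is worth trying, though it may not work for rabbit polyclonals.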